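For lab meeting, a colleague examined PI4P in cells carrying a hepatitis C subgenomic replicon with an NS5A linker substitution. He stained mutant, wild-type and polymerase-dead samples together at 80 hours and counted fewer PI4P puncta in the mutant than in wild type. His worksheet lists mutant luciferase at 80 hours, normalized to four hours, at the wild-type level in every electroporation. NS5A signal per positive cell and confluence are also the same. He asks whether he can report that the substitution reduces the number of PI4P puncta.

His comparison with wild type is appropriate. PI4P counts are hard to interpret when a mutant is partly replication-defective, because unrelated mutations that weaken replication can lower them too. In that situation, he would need to image equally impaired mutants from another functional region, with similarly reduced protein levels. His worksheet shows normal replication and normal NS5A at the time of staining, so a replication shortfall cannot account for the missing puncta.

He should complete the ordinary analysis.

First, he should define NS5A-positive cells against the polymerase-dead background. He should sample those cells at random with the PI4P channel hidden, so that the outcome cannot influence selection.

Second, he should apply one intensity threshold and one size range to all the PI4P images. The cell's normal Golgi pool should be handled identically in every sample.

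Third, he should count puncta per cell and inspect the detection overlays. Several spots that crowd together can be counted as one, so total PI4P intensity is a useful accompanying measurement.

Fourth, if he wants to describe position as well, he should calculate each punctum's shortest distance to the nuclear outline and summarize those distances per cell. A lower count does not itself demonstrate redistribution.

Finally, he should calculate a mean for each construct in each electroporation and compare those paired values. The figure should show the difference and its uncertainty beside the luciferase and NS5A measurements.

If the reduction holds, he can report that the substitution lowers the number of PI4P puncta at unchanged replication. Neither a panel of weakened mutants nor a plasmid experiment is needed for that statement. Other laboratories' findings on NS5A phenotypes are mixed, so he should check consistency between his runs and limit the claim to the system he tested.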